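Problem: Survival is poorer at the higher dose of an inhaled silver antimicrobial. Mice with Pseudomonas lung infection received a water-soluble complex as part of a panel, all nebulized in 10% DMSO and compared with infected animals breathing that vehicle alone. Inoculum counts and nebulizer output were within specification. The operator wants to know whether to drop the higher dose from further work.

This complex dissolves in water, yet it was delivered in DMSO. Limited evidence suggests that DMSO can erase silver's high-dose benefit and reverse its dose response, which a solvent-only sham cannot reveal. Before dropping the dose, repeat both doses in sterile water, with concurrent DMSO versions as bridging arms and an infected sham for each vehicle. Subtract the matching sham's survival from each arm, then compare benefits between vehicles at each dose, with confidence intervals. If high-dose protection returns in water, keep the dose and change the vehicle.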